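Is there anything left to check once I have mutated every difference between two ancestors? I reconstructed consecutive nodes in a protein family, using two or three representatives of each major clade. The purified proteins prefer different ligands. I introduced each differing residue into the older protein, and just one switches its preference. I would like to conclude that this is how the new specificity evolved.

What stands out is "two or three representatives." If those few acquired the residue independently, the software can assign it to their ancestor anyway. It would still switch specificity in your assay. Testing every difference cannot catch this, because the list of differences may itself be wrong.

Above all, fill out each clade with every usable homolog, including transcriptome sequences, early-branching members and near outgroups. Recompute the phylogeny, both nodes and the list. Then map each candidate, examine its posteriors at both nodes and count its origins. A residue missing from early branches but present in separate nested groups may well have arrived later. No sequence count is known to be safe, so check that placement stabilizes across growing subsamples. For replacements requiring several nucleotide changes, look for lineages with intermediates as a further clue.

Assay the resulting candidates, alone and combined, in the new older ancestor, and confirm the strongest in another reconstruction. Claim a likely cause when position and effect both hold. For now, say "sufficient in this background, with timing dependent on sampling."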